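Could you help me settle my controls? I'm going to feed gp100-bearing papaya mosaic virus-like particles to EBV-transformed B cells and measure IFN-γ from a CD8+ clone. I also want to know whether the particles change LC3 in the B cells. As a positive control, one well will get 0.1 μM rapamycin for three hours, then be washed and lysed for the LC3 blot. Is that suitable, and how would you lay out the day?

Your rapamycin-treated cells go into lysis buffer and never meet a T cell. The drug causes trouble when treated B cells are washed and used as stimulators: IFN-γ then falls even with minimal peptide, so a processing claim needs matched peptide at every dose. Your use of it is the standard one, and 0.1 μM for three hours works as an LC3 positive control in these cells.

1. Split one B-cell culture between a blot plate and a coculture plate, so both start from the same material.
2. On the blot plate, set up particles, particle buffer, rapamycin and matching drug vehicle.
3. Time the additions so that the three-hour rapamycin treatment ends when you harvest the other wells.
4. Wash, lyse and load equal protein on a gel that resolves LC3-I from LC3-II.
5. Normalize LC3-II to a loading control, and compare each treatment with its own buffer or vehicle.

Run the coculture with its usual controls, and keep the rapamycin well exactly as planned.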